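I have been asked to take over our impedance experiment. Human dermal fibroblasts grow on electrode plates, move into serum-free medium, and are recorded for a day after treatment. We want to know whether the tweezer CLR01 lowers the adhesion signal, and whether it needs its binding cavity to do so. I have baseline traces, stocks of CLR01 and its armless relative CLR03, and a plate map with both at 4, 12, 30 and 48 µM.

Impedance depends on attached, healthy cells, so this map only works if CLR03 leaves them well. Being unable to bind does not guarantee that. In serum-free foreskin fibroblasts, a day of CLR03 can depress viability above 16.7 µM, while CLR01 is tolerated at 50 µM. Half of my control doses are therefore doubtful.

How much could that matter? If CLR01 leaves a fraction r of the vehicle signal and CLR03 leaves a fraction v of the cells, their ratio is about r/v. Supposing r were 0.6 and v were 0.75, I would report a 40% reduction as 20%.

First, I will titrate both compounds at my seeding density, in my medium, for the full recording time, including 15, 20, 30, 40 and 50 µM. I will run MTT and count nuclei, since MTT alone reflects metabolism. The evidence for the threshold is slim and comes from different fibroblasts, so 30 µM could still prove usable.

Second, I will give each compound its own ceiling. I am fixing the criterion now at 90% of vehicle viability.

Third, I will test the cavity question only at equal doses beneath both ceilings, probably 4 and 12 µM. If CLR03 passes everywhere, the original map can stay.

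Fourth, any higher CLR01 doses will be read against vehicle, with a parallel viability plate. I cannot borrow 12 µM CLR03 as their control. If adhesion falls only at those doses, I must write that the cavity's role is untested.

Fifth, I will confirm that CLR03 wells track vehicle in both impedance and cell count. If both drop, I will lower the dose. Dividing by cell number would not rescue the comparison, since stressed survivors may spread differently.

I will not simply add serum as protection, because it can block CLR01 activity. A new batch, medium, cell type or recording time will mean titrating again.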